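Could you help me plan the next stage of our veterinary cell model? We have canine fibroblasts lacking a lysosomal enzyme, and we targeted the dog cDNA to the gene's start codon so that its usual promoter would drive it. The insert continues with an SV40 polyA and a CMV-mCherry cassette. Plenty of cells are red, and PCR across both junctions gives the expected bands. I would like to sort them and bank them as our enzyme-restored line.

Your red signal arises from CMV, whereas the enzyme depends on a separate, native promoter. CMV may suppress that neighbour despite the polyA, so correctly targeted red cells could make essentially no enzyme. Evidence is sparse and comes from another system, so check before banking. Stain for the enzyme alongside unedited and healthy fibroblasts, and divide the background-corrected positive fraction by the red fraction. If the ratio is near one and intensity is normal, sort. If integration is frequent but enzyme is absent, rebuild as stop-free cDNA-P2A-mCherry without CMV, then confirm enzyme activity.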